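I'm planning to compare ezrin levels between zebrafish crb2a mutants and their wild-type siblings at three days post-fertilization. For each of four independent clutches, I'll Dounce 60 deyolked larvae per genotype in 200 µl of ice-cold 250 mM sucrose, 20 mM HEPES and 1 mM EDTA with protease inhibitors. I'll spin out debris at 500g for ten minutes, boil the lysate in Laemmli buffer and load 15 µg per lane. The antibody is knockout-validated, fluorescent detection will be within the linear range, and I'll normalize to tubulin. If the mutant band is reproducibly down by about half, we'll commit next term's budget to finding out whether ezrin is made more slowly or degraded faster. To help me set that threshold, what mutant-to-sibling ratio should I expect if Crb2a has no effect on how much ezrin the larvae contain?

Your blot will measure the ezrin left in suspension after a detergent-free homogenization and a 500g spin, which may differ considerably from what the larvae contain. Ezrin exists both as a folded, soluble protein and as an open form linking apical membrane to actin. Your buffer should release the first readily, but some of the second can sediment with epithelial sheets, cortical fragments and incompletely broken tissue. Small membrane vesicles will stay up at that speed, so the loss depends on how the tissue breaks.

Crb2a could change exactly that. It organizes apical membranes and junctions, and its tail can bind FERM domain proteins, the family that includes ezrin. Mutant epithelia may anchor less ezrin and fall apart more easily in the Dounce, leaving more in your supernatant. If you recovered 60% from siblings and 90% from mutants, identical totals would give a ratio of 1.5, and a true halving would read as 0.75. Those figures are only illustrative. Ezrin trapped in disorganized tissue that pellets could instead give a false decrease, although I think that direction is less likely.

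Your antibody validation and linear detection deal with band identity and saturation, but cannot account for discarded protein. Tubulin will not correct for it either, because it is largely soluble in cold buffer and will not follow cortical ezrin. Four clutches protect against chance variation, but a recovery difference caused by genotype would repeat in all four.

So I can't give you a dependable null ratio for this preparation. I would lean toward one or somewhat above, with little confidence in the size, because much of the ezrin lies in tissues that may be unaffected. I would not set a budget threshold on it.

Instead, homogenize the deyolked larvae directly in hot SDS buffer, shear the DNA and load the whole lysate, using a detergent-compatible protein assay. As one precaution, check tubulin against a total protein stain, since abnormal retina and brain development could shift it. You can then expect a ratio near 1.0 if ezrin content is unchanged, and a reproducible 0.5 would be reasonable grounds for pursuing synthesis and degradation.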